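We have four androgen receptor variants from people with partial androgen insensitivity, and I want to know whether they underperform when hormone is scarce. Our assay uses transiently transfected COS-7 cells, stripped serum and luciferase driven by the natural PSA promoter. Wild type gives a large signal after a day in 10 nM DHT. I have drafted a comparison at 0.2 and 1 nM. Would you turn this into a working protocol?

Change the main reporter before you test the variants. In these cells, PSA can respond strongly at 10 nM DHT yet be almost silent at 1 nM, despite the receptor's high affinity. Your draft could leave wild type and every variant at baseline, hiding real defects. This pattern has not held in every laboratory, so begin with a pilot.

1. Test wild type on both PSA and a reporter carrying two hormone response elements plus a TATA box. Use vehicle and 0.1, 0.2, 1, 2, 3, 5, 10, 30 and 100 nM for 24 hours. At 1 nM, plan on twofold or less from PSA and strong induction from the tandem reporter. Inspect vehicle signals too, since high background shrinks fold induction.

2. Fit each curve to fold = 1 + (maximum − 1) × c^n / (EC50^n + c^n), with c as the DHT concentration. Let n vary. A slope of one cannot explain a baseline-subtracted signal that climbs more than tenfold across a tenfold dose step.

3. If low-dose PSA wells are flat, look at the 10 nM wells and the parallel tandem reporter. When both respond, the promoter is the likely explanation.

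4. Compare variants on the tandem reporter, provided the pilot confirms its sensitivity. Include vehicle, low doses that clearly induce wild type, and 10 nM, in at least three independent transfections.

5. Normalize to receptor protein and express everything relative to vehicle-treated wild type, preserving basal differences. Calculate 100 × (variant / wild type − 1) in vehicle and at each responsive dose, because a deficit can turn into a gain as hormone rises.

6. Retest important variants on PSA at doses that activate it, since an effect can reverse between promoters.

Repeat the pilot if you change cells, serum, ligand or receptor level.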